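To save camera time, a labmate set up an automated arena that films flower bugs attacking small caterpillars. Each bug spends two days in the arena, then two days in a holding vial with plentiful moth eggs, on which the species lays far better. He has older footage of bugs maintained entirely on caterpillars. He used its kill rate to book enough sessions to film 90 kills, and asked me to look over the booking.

Most people would do the same, perhaps trimming the old rate a little on the assumption that hunger returns within a day. That could leave him with only about a third of the kills he needs. The old footage shows chronically underfed animals. His new bugs arrive well fed and can apparently live on reserves until they return to the vial, even though the arena offers only caterpillars.

He should predict kills per session as r × B, where B is the old two-day count and r starts at 0.3. The sessions required are then 90 divided by (0.3 × B), a little over three times his booking. Since each bug spends half its time in the arena, its overall caterpillar intake will be near 15% of the old level.

That value of r comes from just one predator and food pairing. Before confirming dates, he should run several full cycles beside caterpillar-only bugs, offering both groups the same surplus. He should count survivors at each transfer, note bug deaths, and use arenas without bugs to correct for other losses.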